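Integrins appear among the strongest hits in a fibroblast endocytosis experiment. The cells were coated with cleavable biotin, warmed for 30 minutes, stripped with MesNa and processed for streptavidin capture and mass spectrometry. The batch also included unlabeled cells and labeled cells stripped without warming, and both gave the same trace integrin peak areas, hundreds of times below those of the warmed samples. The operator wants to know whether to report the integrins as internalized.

The likely explanation is real endocytosis. Abundant surface proteins can become false hits when some of their biotin escapes reduction, particularly if little of the protein enters the cell. In that case, the never-warmed, stripped sample rises above the unlabeled one, and it may be worth masking intact cells with free streptavidin before lysis.

In this batch, those two samples agree for the very peptides in question, and both lie far below the warmed signal. Stripping worked, so a block would add handling with nothing detectable to remove.

Continue with the normal analysis. Subtract the never-warmed area from each peptide, which will barely change the values. Combine the peptides into protein estimates, confirm agreement across replicates, and report the integrins as internalized. Describe the result as the labeled pool inside at 30 minutes, since molecules already recycled or degraded are missed.

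Stripping efficiency is inconsistent between laboratories, so keep both controls in future batches and check that they still agree. This batch does not need repeating.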